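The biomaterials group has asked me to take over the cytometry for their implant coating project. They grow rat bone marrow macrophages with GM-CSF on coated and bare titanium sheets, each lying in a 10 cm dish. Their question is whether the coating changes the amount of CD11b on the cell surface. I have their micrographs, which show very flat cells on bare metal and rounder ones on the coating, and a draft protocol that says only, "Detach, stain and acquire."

The word "detach" needs the most thought. My reflex would be Accutase at 37°C until the metal is clear. But on strongly adherent mouse macrophages, extended warm digestion dims CD11b, probably because the enzymes cut it, and still leaves about half the cells to be scraped. Here the flatter cells might get the longest digestion, giving me an apparent coating effect. A shared warm incubation would not ensure equal losses either.

I will therefore keep the enzyme step short and unheated, and collect the stubborn cells mechanically.

1. I will move each sheet to a clean dish and rinse it with PBS free of calcium and magnesium.
2. I will cover it with room-temperature Accutase, starting with 4 mL, and set a ten-minute timer. The dish stays on the bench, and digestion ends when the timer rings.
3. I will pipette whatever has loosened into cold medium with 10% serum.
4. I will gently scrape what remains into cold PBS, rinse, and add it all to the same tube, so the most adherent cells are represented.
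5. I will centrifuge for ten minutes at 300 × g, wash, and stain with a dead-cell dye in the panel.

Those timings rest on a small amount of mouse work on plastic. Rat cells, titanium and our antibody need their own check. Before the main run, I will set up replicate sheets of both kinds and harvest half with EDTA on ice for 15 minutes, then scraping. For every marker on each surface, I will divide the Accutase intensity by the EDTA intensity, using equivalent live gates. A shortfall from one beyond the replicate spread means a shorter digestion, or EDTA for the whole project.

I also need viability and subset proportions from both harvests. Going without enzyme can kill more cells, and even mild digestion can shift the apparent subsets. Once those checks are satisfactory, I can compare the coatings.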